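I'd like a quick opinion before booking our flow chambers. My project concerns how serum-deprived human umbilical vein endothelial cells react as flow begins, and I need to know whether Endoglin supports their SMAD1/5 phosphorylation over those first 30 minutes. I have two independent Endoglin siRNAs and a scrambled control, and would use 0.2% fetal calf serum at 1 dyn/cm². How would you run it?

Most people would starve the cells, shear briefly and blot, and here they'd be right. Trouble comes when that result is generalized to 20% serum, where knockdown shows no apparent effect at half an hour and boosts phosphorylation after a day. You're asking specifically about flow onset in deprived cells.

Confirm depletion with each siRNA, shear all three groups for 30 minutes beside matched static cultures, and lyse immediately. Normalize phosphorylated SMAD1/5 to total SMAD1, expecting weaker induction with both knockdowns. Go ahead and book the chambers for your 0.2% serum experiment.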